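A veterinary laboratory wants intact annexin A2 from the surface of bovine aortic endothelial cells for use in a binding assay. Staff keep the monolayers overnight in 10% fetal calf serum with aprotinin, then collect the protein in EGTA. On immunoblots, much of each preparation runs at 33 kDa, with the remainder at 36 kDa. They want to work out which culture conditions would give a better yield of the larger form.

The telling detail is a night in serum with protection aimed at plasmin. Serum probably also supplies a chymotrypsin-like activity that removes nearly the same N-terminal piece.

Suppose, as a simple model, that exposed protein is cut at rate p by plasmin and rate c by the second enzyme. The intact fraction after time t is exp[−(p + c)t]. Both products run near 33 kDa, so that band reports their sum. Setting p to zero leaves exp(−ct), which is little improvement if c dominates. Setting c to zero leaves exp(−pt). The fraction approaches one only when both rates are suppressed.

It follows that the cells should be stripped of old protein with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. They should then recover with 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin for up to 24 hours before elution.

The evidence covers just one endothelial line. Verify it here with untreated and single-inhibitor dishes and a C-terminal antibody, looking for only traces below 36 kDa with the pair.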